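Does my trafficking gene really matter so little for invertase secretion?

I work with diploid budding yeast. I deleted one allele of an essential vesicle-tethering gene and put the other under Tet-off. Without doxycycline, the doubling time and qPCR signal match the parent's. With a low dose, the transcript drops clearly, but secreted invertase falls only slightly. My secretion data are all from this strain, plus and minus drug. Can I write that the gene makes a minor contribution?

Best answer: Not yet, because you haven't measured secretion in the parent. Your untreated cells have lost one allele and the native control of the other, so they may already secrete poorly. Doxycycline would then reveal only the additional loss. Matching qPCR and doubling times cannot exclude that.

First, make an add-back by integrating the gene into your conditional strain with its own promoter and terminator. About 1 kb of each flank is a sensible start.

Next comes the decisive experiment. Assay invertase in the parent, the conditional strain and the add-back side by side, each with and without drug, using independent cultures. Keep to a dose that lowers the transcript while mostly sparing growth.

Let W be the parent's value, U the untreated conditional value and R the repressed value. Report the baseline effect U/W, the repression effect R/U and the total effect R/W = (U/W) × (R/U). If doxycycline changes the parent's secretion, first divide R by the parent's treated-to-untreated ratio.

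Read U/W before the others:

- If its confidence interval excludes any meaningful departure from 1, your original comparison is adequate for secretion.
- If U is low and the add-back restores it, the gene affects secretion even with R/U near 1. The defect may have been nearly maximal already.
- If the add-back fails to rescue, suspect a secondary mutation, a construct effect or a faulty add-back.

Repeat this with an independent transformant. Heat or cell wall stress may also reveal weakness in untreated cells. Since rescue restores both dosage and regulation, include the heterozygous deletion if you need to tell them apart.

How often such strains start out impaired is not established, so yours may be fine. Even R/W may understate a true null. For now, you can say only that repression slightly lowers secretion in this strain.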